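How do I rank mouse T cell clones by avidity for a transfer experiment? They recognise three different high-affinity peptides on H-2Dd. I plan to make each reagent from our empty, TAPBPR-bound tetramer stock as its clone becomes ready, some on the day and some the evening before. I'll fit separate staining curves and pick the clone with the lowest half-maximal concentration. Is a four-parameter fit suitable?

The fit is suitable, but loading time could reorder your clones. One-hour loading leaves TAPBPR on these tetramers despite exhaustive washing, and raises the half-maximal concentration two- to threefold over overnight loading. A good clone could look mediocre because of its reagent.

That is known for just one peptide, so check all three and don't apply a correction factor. Load every reagent overnight, wash each separately, and run SDS-PAGE beside a no-peptide control. Keep them unpooled, and rank the clones only with batches whose TAPBPR band has disappeared.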